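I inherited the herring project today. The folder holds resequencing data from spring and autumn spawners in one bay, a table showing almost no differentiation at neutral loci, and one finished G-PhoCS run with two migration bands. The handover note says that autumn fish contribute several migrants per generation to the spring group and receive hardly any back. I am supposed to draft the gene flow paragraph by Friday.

These sequences come from generations of fish breeding within and between the groups. With frequent exchange, ancestry gets so shuffled that opposite migration histories probably look much alike. Above about one migrant per generation, then, another seed could change the size of this estimate or flip it, however tidy the trace is.

I need at least three independently seeded chains. For each, I'll multiply the scaled migration rate by the receiving group's θ and divide by four to get Nm. If either direction tops about 1, "hardly any back" is as doubtful as the large figure. I'll list every chain and leave conflicting ones unpooled.

Naming a donor would also take simulations matched to our sizes, split time and sampling, with one-way and equal exchange from Nm 0.01 to 10, analysed repeatedly with our settings. They must recover real asymmetry without inventing any. They would also test that cutoff, which is only loosely established.

Unless both checks pass, Friday's paragraph says that gene flow is high, consistent with the weak differentiation, with its amount and direction unresolved.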